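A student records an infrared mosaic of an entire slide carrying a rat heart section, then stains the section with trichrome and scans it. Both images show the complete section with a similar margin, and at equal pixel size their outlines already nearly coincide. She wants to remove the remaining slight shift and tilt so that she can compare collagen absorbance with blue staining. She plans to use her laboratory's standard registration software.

Question 1. When does an ordinary mutual information score need extra protection against background?

It needs protection when a small image is searched across a much larger slide. Windows mixing glass and tissue can outscore the true location, because tissue clusters paired with glass count as agreement. Restricted mutual information counters this by softly penalizing tissue–background pairings.

Question 2. Does that concern change this student's plan?

It does not. Her images both cover the complete section and begin almost aligned. She has no small window that could wander to some distant, glass-rich part of the slide. Standard tools are suitable for this alignment of whole slides.

Question 3. How should she carry out and check the alignment?

She should make an integrated absorbance image and a grayscale copy of the scan at the same pixel size. Starting from their present positions, she can optimize translation and rotation with ordinary mutual information. She should then inspect the chamber walls and vessels in an overlay. If these coincide throughout the section, she can apply the transformation to her collagen map and make the comparison.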